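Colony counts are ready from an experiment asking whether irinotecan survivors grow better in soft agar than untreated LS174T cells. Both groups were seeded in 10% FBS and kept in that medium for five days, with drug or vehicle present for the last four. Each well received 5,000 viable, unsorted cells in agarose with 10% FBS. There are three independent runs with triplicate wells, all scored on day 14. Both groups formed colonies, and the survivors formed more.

Divide each colony count by the 5,000 viable cells plated, and compare survivors directly with their vehicle control.

This follows from how the counts arise. If each of N viable cells has probability p of founding a colony, the expected count is C = N × p. Thus C/N estimates p, and the treatment effect is estimated by (C for survivors − C for vehicle)/5,000.

For that difference to represent a gain over ordinary parental growth, the vehicle cells must reflect the line's usual ability. This can fail when cells spend the days before harvest in reduced serum, which may suppress colony formation even in agar containing full serum. A separate full-serum parental control is then needed. Here the cells were in 10% FBS from seeding onward, so the vehicle arm already is that control, and no further arm is required.

Average the triplicates, calculate one difference per run, and report the mean of the three differences with its uncertainty. A consistent positive difference supports the straightforward reading that survivors form colonies more efficiently under these conditions.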